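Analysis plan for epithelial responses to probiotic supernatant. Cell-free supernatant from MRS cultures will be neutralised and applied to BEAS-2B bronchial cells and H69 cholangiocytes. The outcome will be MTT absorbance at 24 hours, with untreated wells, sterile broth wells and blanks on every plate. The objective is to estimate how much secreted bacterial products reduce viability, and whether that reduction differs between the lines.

The primary comparison will use only concentrations at which sterile, pH-matched MRS preserves at least 90% of the blank-corrected untreated signal in both lines. We will locate these by twofold dilution from 4% to 0.0625%, anticipating that they may lie below 1%.

No dose will be borrowed, because approximately 3% broth can halve the BEAS-2B signal, roughly one tenth of the amount needed for H69. At eligible concentrations, we will compare supernatant-to-broth viability ratios. Higher doses will be descriptive only, since matched controls cannot make ratios reliable where broth damage dominates.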